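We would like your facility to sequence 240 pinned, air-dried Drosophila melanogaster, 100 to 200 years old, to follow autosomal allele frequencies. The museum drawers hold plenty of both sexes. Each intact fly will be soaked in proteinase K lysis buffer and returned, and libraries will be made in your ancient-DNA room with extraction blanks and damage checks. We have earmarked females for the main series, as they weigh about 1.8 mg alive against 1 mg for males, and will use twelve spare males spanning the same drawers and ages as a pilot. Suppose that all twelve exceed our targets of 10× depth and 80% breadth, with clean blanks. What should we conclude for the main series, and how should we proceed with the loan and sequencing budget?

Twelve successes would show that the method works well on males from these drawers. Extending that to females assumes that a larger fly yields at least as much usable DNA, making males the harder test. That is reasonable for fresh flies, whose DNA is intact, but in pinned specimens the yield also depends on what happened after death.

Differences in age or storage could undermine the comparison, but your pilot spans both. Laboratory contamination could flatter it, but clean blanks argue against that, and the damage checks will test it further. Neither gives me much reason to doubt the result.

Body size itself is harder to dismiss. Air drying preserves DNA by halting nucleases and microbes, and a heavier fly has less surface for its volume. A female with an abdomen full of eggs and gut contents may stay wet longer, leaving shorter fragments and more microbial DNA. Much of her extra mass is also yolk and egg cytoplasm, so it need not bring proportionally more nuclear DNA. Soaking an intact body may further favor tissue near the surface. Females could therefore perform worse despite their weight, although results on whether larger specimens fare worse differ between laboratories. This is a plausible risk and not an established outcome, but an all-male pilot cannot detect it.

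Is there anything that requires you to take that risk? Females supply two X chromosomes, but your question is autosomal, and each sex supplies two copies of every autosome. The drawers also hold plenty of males. Testing females would spend irreplaceable material on an option you do not need.

For costing, twelve out of twelve is encouraging, although it remains compatible with a true success rate as low as about 78% at one-sided 95% confidence. I am fairly confident that most comparable males will pass, while females remain untested.

Change the loan to 240 males across the same drawers and ages, and keep the protocol unchanged. Base the sequencing budget on the reads those pilot males needed, with a reserve of about a fifth for top-ups or replacements.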